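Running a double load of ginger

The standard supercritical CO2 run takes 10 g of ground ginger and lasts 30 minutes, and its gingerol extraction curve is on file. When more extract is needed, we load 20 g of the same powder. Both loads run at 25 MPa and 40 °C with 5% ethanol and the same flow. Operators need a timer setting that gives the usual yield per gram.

The level at which a plant extraction plateaus can depend on solvent strength. Weaker fluids may stop low or nearly catch up, and because reports conflict, each needs its own measured curve. Here the fluid is identical, so ordinary scaling applies.

1. Keep the plateau per gram on file, because pressure, temperature and ethanol content have not changed.
2. Set 60 minutes, because this preserves flow × time / plant mass.
3. Pack the bed evenly and assay the first batch, because channeling can reduce recovery.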